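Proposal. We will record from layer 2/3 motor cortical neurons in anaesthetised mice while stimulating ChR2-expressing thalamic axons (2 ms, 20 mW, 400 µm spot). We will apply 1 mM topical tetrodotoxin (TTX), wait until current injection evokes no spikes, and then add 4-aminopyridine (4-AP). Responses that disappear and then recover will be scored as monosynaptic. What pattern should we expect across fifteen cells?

Review. One might doubt that TTX will reach the recorded cell, but the spike test answers that.

My concern is a criterion taken from one preparation and applied in another. If the expected signature depends on the original conditions, true cases will fail to show it. Loss followed by recovery is the signature of direct input in slices. In vivo, at your light level, expect direct responses to persist in TTX alone and indirect ones to vanish. The reason for this difference has not been determined. Your connected cells would thus never pass the first half of the test, and you could report a real pathway as absent.

Please score persistence in 1 mM TTX as the evidence of connection, and drop the routine 4-AP, which is an unnecessary convulsant here. Validate some surviving responses with glutamate antagonists, and exclude local expressing cell bodies histologically. Record pre-drug latencies too. Responses that survive TTX should begin within about 5 ms, and if your fifteen cells separate cleanly, that cutoff will classify later cells without drugs under the same light.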